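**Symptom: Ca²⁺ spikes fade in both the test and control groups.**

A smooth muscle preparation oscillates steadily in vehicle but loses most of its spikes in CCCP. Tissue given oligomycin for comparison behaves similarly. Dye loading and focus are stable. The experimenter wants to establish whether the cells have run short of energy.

**Possible cause:** Blocking ATP synthase keeps the respiratory chain reduced, favouring reactive oxygen species (ROS) that can silence spikes. Matching drug responses therefore cannot establish an energy shortage.

**Action:** Test each drug and vehicle both alone and with 10 µM MitoTEMPO, a mitochondrial antioxidant. Measure total ROS too, because a superoxide probe alone can miss the increase.

**Reading the outcome:** Recovery confined to oligomycin suggests separate mechanisms, while recovery with both suggests shared oxidation. Without recovery, verify that the antioxidant worked and assay ATP. Findings differ between laboratories, so confirm the cause locally.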